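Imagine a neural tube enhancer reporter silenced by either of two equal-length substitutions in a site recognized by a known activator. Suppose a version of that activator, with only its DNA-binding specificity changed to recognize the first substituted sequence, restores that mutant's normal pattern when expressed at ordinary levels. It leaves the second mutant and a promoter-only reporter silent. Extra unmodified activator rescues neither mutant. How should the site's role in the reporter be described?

Start with what a substitution does. It removes one sequence and installs another among the same neighbors. Silence can therefore reflect either missing input or a harmful effect of the altered region, and the reporter looks equally blank in both cases.

That ambiguity matters when substitutions are the only evidence. Several at one site can silence the mouse Shh limb enhancer even though a truncation past the site still drives a reporter. The likeliest reason is that the spoiled region incapacitates the rest. Ordinarily, then, one compares substitutions with regional removal, and pursues disagreement through inversions and mutations in adjacent sites.

Next, derive what missing activation predicts. If the mutant is silent for want of an activator at that position, returning the activator there should restore expression while the DNA stays mutated. This is exactly what the redesigned protein does. The substitution, its neighbors and their spacing are all unchanged, yet the normal pattern returns.

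Then ask whether the protein could be acting somewhere else. Action at the promoter would turn on the promoter-only reporter. Action elsewhere in the enhancer would turn on the second mutant. Both remain silent, which ties rescue to the sequence the protein was designed to recognize.

Now ask whether sheer activator dose explains it. The redesigned factor works at ordinary levels and differs only in what it binds, while extra unmodified factor does nothing. Recruitment to the site is what counts.

Finally, consider what truncation would add. It would address the same question less directly, while removing other sites as well. The rescue already supplies the positive evidence that substitutions alone lack, and the question concerns only the reporter, so no native edit is needed to answer it.

Describe the site as supplying activating input to this reporter, and go ahead without truncations or inversions.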